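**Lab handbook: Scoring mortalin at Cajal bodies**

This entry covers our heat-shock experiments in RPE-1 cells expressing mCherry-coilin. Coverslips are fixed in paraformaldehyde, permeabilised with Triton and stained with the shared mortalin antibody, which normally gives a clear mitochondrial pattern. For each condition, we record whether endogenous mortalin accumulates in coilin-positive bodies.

1. **Include GFP-mortalin lacking its mitochondrial leader from the outset.** Preserve the epitopes, and express it with and without mCherry-coilin. A negative score requires bodies known to hold the target, since good staining elsewhere can coexist with failure inside them.
2. **Use the same mortalin antibody and protocol throughout, with a far-red secondary.** Anti-coilin or anti-mCherry can penetrate successfully while mortalin stays masked.
3. **Confirm staining of diffuse fusion.** This establishes that the construct is recognised.
4. **Include weak expressers and expose endogenous samples separately.** Overexpression can swamp native levels.
5. **Select bodies by GFP.** Selecting by antibody would skip the misses. In both channels, subtract background and divide body intensity by nearby nucleoplasm.
6. **Record "no detectable enrichment" only when the control stain tracks GFP in coilin-positive bodies.** Otherwise, enter negatives as "undetermined" and consider different fixation, another antibody or endogenous tagging.
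7. **Never score the fusion as native recruitment.** It only tests visibility.

The supporting evidence involves just one antibody and cell line, so we check instead of assuming failure.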